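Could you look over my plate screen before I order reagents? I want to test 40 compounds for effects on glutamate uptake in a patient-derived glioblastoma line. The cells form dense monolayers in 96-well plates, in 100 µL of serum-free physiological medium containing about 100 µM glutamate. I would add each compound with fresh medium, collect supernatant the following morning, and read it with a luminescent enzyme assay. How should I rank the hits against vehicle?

Move the readout to the first hours after feeding, and rank compounds by their initial slopes. Monolayers like yours can empty the medium of glutamate in around 3 hours, leaving almost none for the other 21. A compound that halved uptake could still let the well empty by about 6 hours. By morning it would look just like vehicle, because both wells would have used everything supplied.

Clearance this fast is not seen in every lab, so begin with a vehicle pilot. Harvest separate wells at 0, 0.5, 1, 2, 3, 6 and 24 hours, each with a cell-free partner. For the screen, choose several times on the straight part of that curve, well above the luminescence floor, leaving room for compounds that speed uptake.

Correct each slope for cell-free changes. The fall in µM per hour, times 0.1 mL, divided by mg of protein, gives nmol per hour per mg. Express this relative to vehicle. If omitting the last point shifts a slope appreciably, retest that compound with earlier collections or more medium.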